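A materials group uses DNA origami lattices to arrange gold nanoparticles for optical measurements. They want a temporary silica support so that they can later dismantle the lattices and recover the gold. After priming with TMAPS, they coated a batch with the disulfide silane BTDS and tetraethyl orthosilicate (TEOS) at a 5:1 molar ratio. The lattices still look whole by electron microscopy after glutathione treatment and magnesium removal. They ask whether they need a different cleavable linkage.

A quick verdict would blame the disulfide and discard a usable reagent.

**1. Why might the lattices survive with so much BTDS present?**

The feed ratio does not specify the coating. TEOS probably condenses into an uncleavable support before much of the slower, bulkier BTDS is incorporated, so the minor ingredient decides the behavior.

**2. What should the group change?**

They should drop TEOS completely and dose BTDS generously. For 40 µL at 30 nM monomers, they shake with 0.75 µL of TMAPS (1:9 in methanol) at 4°C for 30 minutes. They add about 1.9 µL of neat BTDS, step up to room temperature across roughly eight hours, and shake overnight. Weak protection calls for more precursor and time.

**3. How can they tell whether this applies to their lattices?**

They must test it, because evidence is sparse and results differ among labs. They incubate lattices with and without fresh 10 mM glutathione for three hours, wash, and allow at least three hours in magnesium-free Tris-acetate-EDTA. Micrographs should show reduced lattices collapsing like bare controls, and unreduced ones persisting like TEOS-coated controls.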